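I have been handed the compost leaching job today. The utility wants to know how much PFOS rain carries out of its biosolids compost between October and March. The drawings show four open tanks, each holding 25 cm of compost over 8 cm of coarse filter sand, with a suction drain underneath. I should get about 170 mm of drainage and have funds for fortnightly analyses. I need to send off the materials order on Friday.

The sand will be unsaturated, so its air-water interfaces will collect PFOS. At roughly 65 mm of drainage per centimetre, I would need 520 mm for breakthrough, about three winters' worth. I could mistake storage in the sand for retention by compost.

That figure is uncertain severalfold, but I want a delay under about 17 mm, so I'll order stainless mesh and perforated plates instead. Since that base is untested, I'll check PFOS against a conservative tracer at slow, unsaturated flow. In March I'll extract whatever lies beneath the compost, pore water included, for the mass balance.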